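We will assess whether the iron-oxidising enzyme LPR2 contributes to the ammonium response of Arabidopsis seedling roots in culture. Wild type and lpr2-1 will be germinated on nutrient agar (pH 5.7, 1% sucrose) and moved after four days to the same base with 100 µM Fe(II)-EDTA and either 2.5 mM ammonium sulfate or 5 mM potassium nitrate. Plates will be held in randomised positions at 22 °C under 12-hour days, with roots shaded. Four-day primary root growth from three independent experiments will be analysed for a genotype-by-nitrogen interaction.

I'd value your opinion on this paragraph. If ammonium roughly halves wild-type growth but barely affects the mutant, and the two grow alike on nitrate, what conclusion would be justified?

Your comparison rests on the mutant losing a response that the wild type shows, so I'd ask what else could produce that pattern. Ammonium uptake acidifies the medium while nitrate uptake tends to raise its pH, and this affects both root growth and iron availability. However, acidification is part of how ammonium acts on roots in culture. If LPR2 turns that change into growth inhibition, it still contributes to the ammonium response. A strongly buffered comparison would be needed only to claim an effect independent of pH.

The salts also differ by 5 mM potassium and 2.5 mM sulfate. For this to explain the result, the counter-ions themselves would have to halve wild-type growth while sparing the mutant. That is unlikely with this modest amount of sulfate and a nutrient base supplying adequate potassium. Potassium can alter the severity of ammonium toxicity, but both genotypes face the same level. Iron supply is matched too, and shading limits light-driven iron chemistry around the roots.

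Finally, a single allele leaves some room for a background mutation. That is a much less likely explanation than disruption of the gene you chose in advance, although a second allele or complementation would make the attribution firmer.

The paragraph is sound for its stated aim. With a supported genotype-by-nitrogen interaction, you could conclude that LPR2 is required for most of the inhibition of primary root growth by ammonium, relative to nitrate, under these conditions with 100 µM Fe-EDTA. Equal growth on nitrate argues against a general difference in vigour. The result would fit a mechanism involving LPR2-mediated iron oxidation, though demonstrating that mechanism would take further evidence, such as iron staining and dependence on iron supply.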